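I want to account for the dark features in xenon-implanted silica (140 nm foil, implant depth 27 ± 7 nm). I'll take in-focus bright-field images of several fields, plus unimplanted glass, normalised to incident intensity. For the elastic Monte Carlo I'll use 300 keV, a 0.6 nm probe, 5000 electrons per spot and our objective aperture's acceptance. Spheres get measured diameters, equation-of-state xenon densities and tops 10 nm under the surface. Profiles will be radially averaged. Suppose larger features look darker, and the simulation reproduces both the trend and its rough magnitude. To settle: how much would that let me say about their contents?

An in-focus bright-field image darkens where more electrons scatter outside the objective aperture. A feature replaces silica, so its contrast depends on the difference in scattering. An empty cavity or dilute gas bubble would appear bright. Condensed xenon has fewer atoms per volume than silica, but each scatters much more strongly, making it dark. Larger spheres provide a longer path and look darker.

Something else could produce that trend, since any strongly scattering inclusion would. However, silica densifies by only a few percent under irradiation, far too little to mimic condensed xenon, and similarly prepared unimplanted glass tests for preparation debris. Matching the magnitude therefore carries more weight than matching the trend.

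Some electrons also scatter inelastically, but most remain at small angles and reach an unfiltered image, with similar losses through the feature and neighbouring glass. The assumed depth matters little at 300 keV because the total material traversed is unchanged. Neither simplification should reverse the contrast.

The final conversion is the real limit. With 5000 electrons, simulation noise is roughly 1% per spot before radial averaging, and diameter errors trade against density. Dense xenon also compresses little, so very different pressures give similar contrast.

The agreement would thus be good evidence that the features contain xenon at roughly liquid or solid density. It would not establish exact density, pressure, purity or phase, or show that all implanted xenon resides there. Simulating empty, half-density and full-density spheres would bound the filling, while elemental mapping would confirm identity.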